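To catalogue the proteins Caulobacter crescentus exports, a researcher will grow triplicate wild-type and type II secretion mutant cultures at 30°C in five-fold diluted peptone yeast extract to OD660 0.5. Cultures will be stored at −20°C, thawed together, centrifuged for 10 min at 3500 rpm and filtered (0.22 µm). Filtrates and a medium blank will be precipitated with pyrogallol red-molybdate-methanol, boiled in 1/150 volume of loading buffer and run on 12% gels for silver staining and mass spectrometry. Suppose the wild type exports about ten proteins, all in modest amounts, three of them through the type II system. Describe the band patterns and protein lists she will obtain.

Supernatant analysis assumes that cells stay intact until they are removed. Lysis during growth or centrifugation should be minor here, since Caulobacter is adapted to dilute media and the spin is gentle. Storage is different. Freezing is harmless for a cleared supernatant, but these are whole cultures, frozen slowly without cryoprotectant. Ice and concentrated solutes damage the envelope, releasing periplasmic and cytoplasmic proteins that pass through the filter and precipitate alongside the exported ones.

Little damage is needed. At this density, cells contain roughly 100 µg of protein per millilitre of culture, whereas ten modest exports might total roughly 0.1 to 1 µg/ml. Release of just 1% of cell protein would match or exceed that, and freezing and thawing could easily release several times more. The medium blank cannot reveal this, and identically treated replicates will agree.

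Both strains will therefore give crowded, very similar silver-stained lanes, instead of about ten bands against seven, while the blank shows little. The lists will probably contain dozens to hundreds of proteins, including periplasmic binding proteins, EF-Tu, GroEL, ribosomal proteins and metabolic enzymes. True exports will be buried among them. The three type II substrates may also appear in the mutant, because they are retained in its periplasm and can escape on thawing.

The cultures should be centrifuged and filtered fresh, with only the cell-free filtrates frozen. A cytoplasmic and a periplasmic marker can then confirm that leakage is low.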